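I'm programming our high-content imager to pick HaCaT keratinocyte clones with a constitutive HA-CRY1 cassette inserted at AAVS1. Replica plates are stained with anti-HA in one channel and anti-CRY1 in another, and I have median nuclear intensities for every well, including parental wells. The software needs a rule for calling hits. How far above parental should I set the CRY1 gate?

Leave that channel ungated. Like a blot, it reports native plus transgenic protein. Sustained CRY1 activity reduces native production and the PER proteins that guard it against destruction, so functional clones may look dimmer than parental wells.

Pick every well above HA background, including weak ones, and verify full-length protein by blotting. Then retain clones whose DBP mRNA, normalized to a nonglycolytic gene, consistently drops beyond parental variation. The evidence for dimming is sparse, but plotting DBP against nuclear intensity will reveal whether your cells show it.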